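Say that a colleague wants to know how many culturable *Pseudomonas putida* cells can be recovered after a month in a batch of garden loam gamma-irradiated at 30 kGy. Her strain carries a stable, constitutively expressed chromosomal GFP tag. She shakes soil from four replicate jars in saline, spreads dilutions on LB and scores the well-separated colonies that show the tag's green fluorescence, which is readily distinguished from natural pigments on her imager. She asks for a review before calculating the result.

Counts from irradiated soil can mislead when every colony on a nonselective plate is assumed to be the inoculant. Soil may retain living organisms after a heavy dose, and any colonies they form then enter the total.

Here, a colony is scored only if it shows the strain's own marker. An unrelated organism could grow on the same plate without entering her count, and the colonies are far enough apart to be read individually. Her question is also limited to recovery from this batch of loam, so the answer does not depend on her strain being alone in it. Her procedure is sound, and she can finish in the ordinary way.

1. For each jar, she should choose a dilution with a convenient number of colonies, usually about 30 to 300 per plate, and average the GFP-positive counts from its replicate plates.
2. She should divide that average by the volume spread, in milliliters, and multiply by the dilution factor, using 1,000 for a thousandfold dilution. This gives CFU per milliliter of the original suspension.
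3. Multiplying by the suspension volume and dividing by the mass of soil extracted gives CFU per gram of moist soil.
4. If she wants a dry-weight figure, she should divide by the soil's dry fraction, which would be 0.8 for soil that is 20% water by total weight.
5. She should take the base-ten logarithm of each jar's value and calculate the mean and standard deviation across the four jars. The jars are the independent replicates, since plates from one jar are repeated measurements of it.

Her methods paragraph should give the irradiation dose, the extraction procedure and the fluorescence criterion. She can then report the result as recoverable CFU of the tagged strain per gram of loam after one month.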